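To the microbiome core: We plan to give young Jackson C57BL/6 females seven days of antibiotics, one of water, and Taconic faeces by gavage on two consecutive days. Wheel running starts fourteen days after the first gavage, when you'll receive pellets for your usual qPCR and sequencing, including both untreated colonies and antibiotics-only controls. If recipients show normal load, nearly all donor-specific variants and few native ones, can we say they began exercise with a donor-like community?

With any claim of completed transfer, we ask whether an easy sign is substituting for a harder achievement, since that inflates success. Cold-stored lung slices, for instance, can stain as alive while recovering little metabolism. The equivalent here would be trusting load, which returns even without transfer, a few days after dosing. At that stage co-housing, which takes about a day, would have delivered the community, but gavage would not.

You, however, will wait fourteen days, and Taconic-to-Jackson gavage needs about seven. Although gavage can fail in some directions between colonies, yours is known to work, and your evidence would be composition itself.

That result would support your statement. Go ahead with gavage and send the pellets as planned.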